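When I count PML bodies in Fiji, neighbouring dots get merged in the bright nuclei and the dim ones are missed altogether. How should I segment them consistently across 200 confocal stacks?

I would detect the bodies as local maxima after a Laplacian of Gaussian (LoG) filter. A single intensity threshold cannot suit both bright and dim nuclei, whereas LoG suppresses diffuse background and gives neighbouring dots their own peaks.

1. Import the raw stacks with Bio-Formats and check the voxel calibration. Stay in 3D, since projections merge bodies at different depths.

2. Segment nuclei from the DNA channel using a Gaussian blur, Otsu threshold and hole filling, then split touching nuclei with MorphoLibJ's distance transform watershed. Save a label image and exclude incomplete nuclei. Cellpose is better if they are crowded.

3. Run TrackMate's LoG detector on the PML channel, starting with a diameter of 0.5 µm and subpixel localisation. Check that your slices are read as z rather than time. Reduce the diameter if neighbours merge, and increase it if single bodies split.

4. Choose the quality threshold using about ten stacks spanning your conditions and brightness range. Set it just above the values given by empty nucleoplasm, and compare with blinded manual counts in 20 to 30 nuclei.

5. If no single cutoff works, detect permissively, then keep spots whose peak exceeds their own nucleus's median intensity by about three to five times the nucleoplasmic noise. Use the same multiplier throughout.

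6. Add the label image as an extra channel, so each spot's median intensity in that channel identifies its nucleus. Batch the stacks with a Jython script, saving overlays and retaining nuclei with zero spots.

If you also need volumes, use the detected peaks as seeds for 3D Spot Segmentation in the 3D ImageJ Suite. For flat nuclei with sparse bodies, Find Maxima on a filtered maximum projection is a simpler alternative.

Before running all 200, plot the difference between automated and manual counts against nuclear brightness, which should show no trend. Check the bright nuclei for saturation too, because dots merged by clipping usually need reimaging.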